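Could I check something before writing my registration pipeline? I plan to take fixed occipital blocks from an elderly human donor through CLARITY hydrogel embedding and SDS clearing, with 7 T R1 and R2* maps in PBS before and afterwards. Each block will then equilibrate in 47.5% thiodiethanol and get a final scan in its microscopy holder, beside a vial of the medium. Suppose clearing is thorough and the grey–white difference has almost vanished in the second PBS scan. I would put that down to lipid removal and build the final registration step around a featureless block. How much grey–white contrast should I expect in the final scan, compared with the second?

What does a flat second scan actually tell me? It says that water relaxes similarly in grey and white matter while they sit in PBS. It does not say that they have become the same material. Lipid loss is a reasonable explanation for much of the change. But CLARITY retains protein, including the axonal scaffold, and some iron may remain in elderly occipital tissue. Clearing also swells the block, which dilutes whatever is left.

Will those differences stay hidden in thiodiethanol? I can't assume so. Nearly half the solvent is being replaced. The mixture is more viscous, and it changes protein hydration and proton exchange. It can also shrink the swollen gel. Grey and white matter may shrink differently and take up different proportions of solvent. Slower molecular motion could make residual protein and iron more effective at relaxation. Thiodiethanol also has its own chemically shifted protons, so uneven uptake would alter the echo decay and apparent R2*.

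Would the vial catch this? It shows how the bulk medium behaves. It contains no tissue, so it cannot reveal an interaction with the scaffold. Is leftover lipid the worry? Thorough clearing makes that small. Could the holder create contrast? Its field distortions should follow its walls rather than the cortical ribbon.

So I expect more grey–white contrast in the final scan than in the second, possibly a substantial return. I am moderately confident of the direction. I can't predict the size, or whether each map keeps its original polarity. Returning contrast would not by itself mean that clearing failed.

I would not build the last step around a featureless block. I would take one block through the final scan before fixing the pipeline. Then I would register by outline, allow for shrinkage, and refine on any internal boundaries using mutual information.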